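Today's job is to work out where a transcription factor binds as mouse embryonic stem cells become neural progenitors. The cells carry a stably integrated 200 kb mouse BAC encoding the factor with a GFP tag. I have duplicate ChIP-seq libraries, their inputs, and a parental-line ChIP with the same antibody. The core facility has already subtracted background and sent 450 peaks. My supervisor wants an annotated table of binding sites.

Before annotating, I need to think about where the BAC's reads went. They align to its native locus, flanking genes included, and one extra autosomal copy gives 1.5 times the coverage. Subtraction would scale leftover background by the same factor. The parental line has no extra copy to reveal this, and both duplicates share it. Suspect calls could plausibly be a quarter of a short list.

I will get the clone's coordinates and count the calls within them. The chance expectation is total peaks times clone length over mappable genome size, which is far below one here. Real sites cluster, so I will also count in the 200 kb on either side.

By default, everything within the clone comes out. I will discover the motif from what remains, then put back only peaks with independent support, such as a convincing match at a distinct summit that random, equally sized local windows seldom offer.

Evidence for this filter is limited, and I may lose motif-free sites. I will check that the removed peaks are motif-poor and that no pile-up remains, then annotate, listing the interval, removals and restorations.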